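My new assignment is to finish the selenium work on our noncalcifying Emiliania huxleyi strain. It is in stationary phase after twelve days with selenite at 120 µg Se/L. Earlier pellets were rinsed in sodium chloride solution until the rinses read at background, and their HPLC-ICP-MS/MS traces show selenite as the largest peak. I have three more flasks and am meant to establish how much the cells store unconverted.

Those rinses contained only salt. Selenite could have stayed on the cell surfaces throughout, giving clean rinses and then posing as stored selenium. I'll spin my cells through three cold isotonic washes, each containing 25 mM sodium phosphate at pH 7.5, which should strip more off while mostly keeping the organic compounds. The evidence is slim, so I'll split a pooled sample across one to three washes, with and without phosphate. The extracts will decide it: I want selenite per cell bottoming out and organic peaks unchanged. Whatever survives is only putative, wash-resistant selenite.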